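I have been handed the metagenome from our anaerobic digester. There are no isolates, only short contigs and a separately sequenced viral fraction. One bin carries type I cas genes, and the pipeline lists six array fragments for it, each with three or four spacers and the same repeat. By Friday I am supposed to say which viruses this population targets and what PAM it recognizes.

My instinct is to search straight away, but each repeat was called from very few copies. A decayed copy could shorten the call, leaving repeat bases on every spacer. All six fragments could share that mistake.

What would it cost me? Each stray base adds about 0.75 mismatches, so a handful would push real targets past my filter. On the 5′ side, they would also bury the PAM inside the supposed protospacer, where wider flanks cannot reach it.

So I will first orient the fragments against a characterized repeat, stack distinct spacers from each end, and calculate the commonest base's frequency per column. Any run of nearly invariant terminal columns goes back to the repeat, up to where conservation collapses. A lone conserved base stays. The repaired internal repeats should agree.

Then I can search the viral contigs, exclude arrays, extend hits to full length before filtering, and plot ten bases on either side of nonredundant targets. I want several independent spacers supporting a motif directly at the 5′ edge. Without an interference assay, Friday's answer remains provisional.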